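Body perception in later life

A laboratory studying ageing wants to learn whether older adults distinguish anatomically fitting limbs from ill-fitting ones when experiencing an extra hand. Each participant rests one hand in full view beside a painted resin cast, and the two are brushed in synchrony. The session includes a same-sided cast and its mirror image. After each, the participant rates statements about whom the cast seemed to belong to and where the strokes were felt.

The most consequential decision is which statements enter the score. Feeling touch on an object and owning it are distinct experiences. With the real hand visible, a mirror-image cast may support touch on both hands about as well as a matching cast, while attracting less ownership. Averaging the two kinds of statement can shrink the difference by about half, inviting the mistaken conclusion that older people disregard anatomy.

Build the primary score from ownership statements alone. Include one that does not mention side, such as "The cast felt like my hand," since "I had two right hands" can be rejected for its wording. Compare each person's two ownership scores with a paired t-test. A moderate effect needs roughly 25 participants, although pilot data should guide recruitment in a new population.

Treat dual touch as secondary. Its apparent indifference to side rests on little evidence, so check it with an equivalence test using preset bounds. These expectations do not extend to arrangements that hide the real hand, where touch is felt mainly on the artificial one.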